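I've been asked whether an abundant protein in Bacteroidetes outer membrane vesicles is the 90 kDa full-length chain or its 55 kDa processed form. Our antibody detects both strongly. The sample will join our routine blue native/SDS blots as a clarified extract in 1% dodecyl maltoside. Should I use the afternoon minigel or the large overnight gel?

The sample's bulk material gets dissolved together with its protein, and dissolved bystanders stay through a spin and can spoil a separation. Vesicle extracts can indeed smear in the native dimension, possibly from excess lipid. People hunting for partners wash them on an ultrafilter, because they need compact spots that line up.

For that smearing to mislead me, though, my answer would have to depend on native position. I'm reading chain length, which comes from the SDS dimension. A horizontal streak at 90 kDa is still at 90 kDa, and can't be confused with one at 55. With this much signal, spreading won't hide it either.

A minigel separates those sizes easily, so I'll take the afternoon run. I'll clarify, add dye and load as usual, then read the signal's height against the SDS markers.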